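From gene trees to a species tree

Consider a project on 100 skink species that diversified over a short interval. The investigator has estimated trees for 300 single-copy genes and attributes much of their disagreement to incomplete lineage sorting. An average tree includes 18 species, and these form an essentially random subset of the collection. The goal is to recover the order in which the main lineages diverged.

Both the extent and the arrangement of missing data should determine the summary method. Hybrid weighted ASTRAL surpasses ASTRAL-III under moderate random absence (20–60%) but may trail it at 80%. The skink genes lack 82% of species, so analyze them with Asteroid and unweighted ASTER as well as ASTRAL-III, and report conflicts. Asteroid generally leads this trio, whereas ASTRAL-III can become undependable beyond 90%. Clade-restricted sampling calls for support-weighted ASTRID instead. Because the reversal is sparsely documented, confirm marginal decisions through simulations that reproduce the observed absences.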